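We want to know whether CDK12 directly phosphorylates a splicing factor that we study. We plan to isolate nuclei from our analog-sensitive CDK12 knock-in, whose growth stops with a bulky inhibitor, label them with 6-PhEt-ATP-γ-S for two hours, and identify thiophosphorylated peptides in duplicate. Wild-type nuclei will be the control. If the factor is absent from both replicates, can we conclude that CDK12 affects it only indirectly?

You would be reading an absence from a tool that was validated for another job. Blocking an enzyme shows that cells need its activity, however little there is. Detecting its products requires enough new product to accumulate during the assay, which may not happen if the enzyme is scarce or its targets are already modified.

Your growth arrest establishes only the first of these. Endogenous CDK12-AS can label nuclei so weakly that even its known substrate, the RNA polymerase II C-terminal domain, goes undetected, though which explanation applies is unsettled. You could therefore call a direct target indirect.

Express additional tagged CDK12-AS in the knock-in before harvesting. Confirm the increase by immunoblot, and immunoprecipitate it to verify that it binds cyclin K. After labeling, alkylate aliquots with p-nitrobenzyl mesylate and blot for thiophosphate ester, which should be clearly stronger than with the knock-in alone. Then look for polymerase II in your peptide data, searching its noncanonical repeats. If your factor is still missing, report it as undetected and test it with purified kinase.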